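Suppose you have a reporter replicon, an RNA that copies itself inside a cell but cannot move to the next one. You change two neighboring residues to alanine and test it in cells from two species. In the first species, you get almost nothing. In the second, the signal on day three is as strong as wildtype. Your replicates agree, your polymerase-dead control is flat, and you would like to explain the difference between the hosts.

The usual move is to declare the residues dispensable in the second species and hunt for a host factor. That assumes the light came from mutant RNA, which nobody has checked. Copying is error-prone, and a genome restored to wildtype can dominate within two or three days in one host while never emerging in another. Both hosts may need those residues. Your replicates can agree because selection repeats itself, and your dead control copies nothing, so it cannot warn you.

So sequence what grew. Take the input and RNA from early and late harvests, remove DNA, and amplify across the substitutions by RT-PCR, with a control lacking reverse transcriptase. Use samples whose replicon RNA clearly exceeds the dead control. At each changed position, calculate wildtype peak height over total peak height.

If that ratio climbs, the mutation is costly here too. Repeat with a newly verified clone, because stray wildtype behaves similarly. You may speak of tolerance only when the entire replicon sequence holds steady and the early curve matches wildtype.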